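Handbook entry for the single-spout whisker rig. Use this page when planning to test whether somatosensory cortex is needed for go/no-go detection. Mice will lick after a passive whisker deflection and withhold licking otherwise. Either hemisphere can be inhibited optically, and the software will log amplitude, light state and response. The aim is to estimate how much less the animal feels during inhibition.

Most people would first compare contralateral inhibition with an ipsilateral control. However, contralateral inhibition biases mice against reporting, including in go/no-go. In two-port tasks, ipsilateral inhibition does the reverse, exaggerating the difference, and bilateral inhibition largely cancels the bias. Those two effects are not established for go/no-go, and labs' findings differ, so check them here.

1. Compare each hemisphere with interleaved light-off trials, including catch trials and near-threshold amplitudes, because either side may change responding.
2. Test visible light blocked from the brain to exclude cueing, and record to confirm suppression.
3. If ipsilateral inhibition shifts responses, inhibit both mapped sites with matched light to see whether the bias cancels.
4. Report lick curves, false alarms and d′ = z(hit rate) − z(false-alarm rate), because thresholds combine bias and sensitivity.
5. Avoid claiming that a bias is decisional rather than motor, because one spout allows no port reversal.

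Accept an ipsilateral control only when confirmed suppression leaves hits and false alarms unchanged within narrow intervals. If they move, analyse it as a second treatment.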